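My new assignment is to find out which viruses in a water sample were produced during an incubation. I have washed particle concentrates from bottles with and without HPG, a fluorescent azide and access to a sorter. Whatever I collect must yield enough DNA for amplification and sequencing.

Brightness comes first, because a routine half-hour click may leave particles this small buried in noise. My default will be six dark hours at room temperature, tightly closed, using argon-purged solutions. I need only 0.1 µM AF647-picolyl-azide, supported by 0.5 mM CuSO₄, 2.5 mM THPTA, and ascorbate and aminoguanidine at 25 mM apiece. This can improve both signal and background and still leave DNA I can sequence. The ideal time is unsettled, so I will also try 30 minutes, judging each duration against its own no-HPG control.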